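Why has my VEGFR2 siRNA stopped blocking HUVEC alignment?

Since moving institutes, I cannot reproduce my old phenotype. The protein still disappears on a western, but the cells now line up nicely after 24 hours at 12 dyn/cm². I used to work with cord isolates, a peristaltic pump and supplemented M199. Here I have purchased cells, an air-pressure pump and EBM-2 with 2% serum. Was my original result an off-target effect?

Suspect the basal medium first. HUVEC alignment and elongation can depend on VEGFR2 in M199 yet proceed after knockdown in low-serum EBM-2, even though shear still phosphorylates the receptor there. Both of your observations could be correct.

To recover the phenotype, use M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Put the cells into it four hours before your usual run.

To identify the cause, use one pump and matched donors to compare the two bases at 2% serum and 15 dyn/cm². M199 should still expose the defect without the extras. Give each base control, VEGFR2 and Tie-2 siRNA groups, expecting Tie-2 loss to impair both. Measure ellipse axis ratios and parallel and perpendicular fractions for over 500 cells in at least five fields per channel, then test for a medium-by-siRNA interaction.

That check matters because the effect is thinly documented and unexplained. Do not count on spiking EBM-2 with VEGF to bring the phenotype back.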